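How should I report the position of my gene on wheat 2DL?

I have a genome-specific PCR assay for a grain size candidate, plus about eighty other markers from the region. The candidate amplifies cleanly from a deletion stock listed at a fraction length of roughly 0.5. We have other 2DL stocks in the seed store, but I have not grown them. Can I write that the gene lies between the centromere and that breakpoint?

Sow the other stocks first. Your band shows that the sequence is somewhere in that plant. A supposedly terminal deletion can carry a reattached distal fragment invisible to banding, which makes genes near the tip look proximal. Wheat 4AL-13 is such a line. New DNA preparations would repeat the error, and one distal control would probably miss the fragment.

1. Confirm that each marker is on 2DL with euploid, nullisomic and telosomic controls.

2. Score your stock beside independent lines broken nearer the telomere. Two more is the minimum, including one just past your breakpoint. For a gene you care about, use the entire series.

3. Check for nesting, which is the decisive step. Call the gene proximal only if your stock and every less deleted line are positive. Call a marker distal if your stock is negative and the remaining lines fit a single position.

4. If your stock is positive while less deleted lines are negative, suspect a fragment and take the position from the other lines. Retest one-off conflicts. When many markers share a conflict, treat it as a rearrangement and bin them separately. Do not rely on a larger deletion as the check, because a negative there just looks like a location between the two breaks.

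5. Put all eighty markers in a table against the lines, and reorder the lines to give the fewest nesting violations. Prefer this order to the published one. Close breakpoints may swap, lines with the same listed value may differ, and some bins may be almost empty.

6. Before picking flanking markers, compare the result with an assembly, genetic map or radiation hybrid map. The positions of the 2A and 2B homoeologues are another useful check.

There is no dependable general rate for hidden fragments. Most lines appear to be fine, although a fragment carrying none of your markers would escape notice. I would trust your stock alone only if dense genotyping had already established its structure.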